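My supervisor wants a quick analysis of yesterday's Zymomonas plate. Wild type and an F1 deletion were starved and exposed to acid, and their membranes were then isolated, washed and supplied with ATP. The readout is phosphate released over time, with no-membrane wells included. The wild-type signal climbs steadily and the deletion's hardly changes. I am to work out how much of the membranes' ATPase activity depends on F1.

A flat F1 deletion would worry me if I were following ATP production inside starved cells, where the mutant's glycolytic supply can fail too. That would call for both deletions and parallel glucose pulses. Here, though, washed membranes are splitting ATP that we supplied, so the cells' ability to make their own never enters the reading. I will subtract the no-membrane slope, normalise to protein and take wild type minus deletion as usual. That gives the F1-dependent hydrolysis I was asked for.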